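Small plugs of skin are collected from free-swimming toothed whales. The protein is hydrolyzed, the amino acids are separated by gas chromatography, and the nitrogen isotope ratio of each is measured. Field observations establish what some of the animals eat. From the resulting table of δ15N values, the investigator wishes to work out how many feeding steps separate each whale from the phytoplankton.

The telling detail is that the consumers are cetaceans. Their glutamic acid–phenylalanine gap grows by less than the conventional 7.6‰ per step, so dividing by 7.6 undercounts steps. Proline is plentiful in skin and may be less affected by diet quality.

Producers, at trophic position (TP) 1, start with Pro − Phe = 3.1 ± 1.7‰. Each transfer adds 4.5 ± 2.2‰. After TP − 1 transfers,

Pro − Phe = 3.1 + 4.5(TP − 1),

and therefore

**TP = 1 + (Pro − Phe − 3.1)/4.5.**

Combining those uncertainties with the analytical errors sPro and sPhe gives

SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5.

Error in the constants is largely common to one population and tissue, so confine comparisons accordingly.

Nothing here guarantees that the constants transfer. They suit Norwegian killer whale skin, but agreement elsewhere varies and species can be misordered. First confirm, for each species and tissue, that known feeders fall near one plus their diet-weighted prey TP. For slight dietary contrasts, cluster profiles of many amino acids, since neither TP nor threonine resolves them reliably.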